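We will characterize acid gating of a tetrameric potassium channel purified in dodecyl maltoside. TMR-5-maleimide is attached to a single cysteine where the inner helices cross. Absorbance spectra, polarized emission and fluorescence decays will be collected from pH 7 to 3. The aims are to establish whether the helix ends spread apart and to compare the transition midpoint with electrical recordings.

These signals arise from two interactions. Dyes within several nanometers exchange energy (homo-FRET), lowering anisotropy. Dyes that touch and align also form dimers absorbing at 520 nm. A rigid closed gate can obstruct alignment, so opening may increase dimer absorbance and falsely suggest constriction.

Anisotropy will therefore be our primary outcome, calculated as r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH. We will compare preparations carrying 0.08 and 0.5 dye per subunit. A rise at heavy labeling will count as separation only if the sparse value stays nearly constant and mean lifetimes agree across preparations and pH, since quenching also raises r.

Anisotropy decays will receive two-exponential fits, sharing the slow tumbling time between preparations at each pH. Missing initial anisotropy will indicate unresolved fast transfer.

We will fit separate sigmoids to r and A520/A554 and compare both midpoints with the recordings, preferring r without converting it to distances. Because reversed stacking has little evidence behind it and an unproven mechanism, known open and closed samples will establish the band's direction.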